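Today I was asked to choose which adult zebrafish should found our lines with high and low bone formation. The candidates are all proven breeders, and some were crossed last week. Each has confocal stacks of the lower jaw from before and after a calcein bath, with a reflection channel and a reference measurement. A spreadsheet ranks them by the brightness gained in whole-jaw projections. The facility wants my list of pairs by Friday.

I should mask the epidermis in every stack and rerank before choosing parents. Those projections include breeding tubercles, whose dead caps absorb calcein. Caps can be shed within a day, especially after spawning, and staining takes 7–14 days to return, so my "low" founders might merely have shed.

I will locate the surface by reflection, exclude the superficial hollow cones in orthogonal views, and project only dentary. My score will be (bone − background) / reference, after staining minus before. This correction rests on anatomy, so I want it checked histologically in spare siblings.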